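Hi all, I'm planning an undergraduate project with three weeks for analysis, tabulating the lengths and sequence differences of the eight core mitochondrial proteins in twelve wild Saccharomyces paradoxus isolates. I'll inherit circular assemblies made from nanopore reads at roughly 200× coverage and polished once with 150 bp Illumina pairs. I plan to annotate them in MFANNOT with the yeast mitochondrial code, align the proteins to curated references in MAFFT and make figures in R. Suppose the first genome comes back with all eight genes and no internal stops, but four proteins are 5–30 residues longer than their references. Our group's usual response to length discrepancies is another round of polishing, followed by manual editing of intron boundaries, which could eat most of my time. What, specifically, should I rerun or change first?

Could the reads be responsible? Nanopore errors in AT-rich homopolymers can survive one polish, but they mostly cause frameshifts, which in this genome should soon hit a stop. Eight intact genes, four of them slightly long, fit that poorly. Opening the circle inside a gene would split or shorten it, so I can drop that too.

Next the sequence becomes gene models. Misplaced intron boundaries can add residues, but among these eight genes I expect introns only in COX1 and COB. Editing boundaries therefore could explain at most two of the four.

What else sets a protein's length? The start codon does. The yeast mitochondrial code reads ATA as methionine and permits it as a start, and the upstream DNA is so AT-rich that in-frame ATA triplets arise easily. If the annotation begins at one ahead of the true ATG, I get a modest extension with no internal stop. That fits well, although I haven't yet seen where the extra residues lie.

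The alignments can show me that before I rerun anything. A false start should leave an overhang at the N terminus, beginning at ATA and followed by an ATG that lines up with the reference's first methionine. A wrong intron boundary would put the extra residues inside the protein, as would the natural length variation in Var1. A reference given as a mature protein could also leave an overhang, but the real leader in my sequence should then begin at ATG.

Choosing where a gene begins and translating it are separate jobs, so I can correct the first without disturbing the second. The final proteins still need the yeast mitochondrial code, which reads CTN as threonine and internal ATA as methionine.

I'll therefore change the start assignments first. Wherever the MAFFT alignment shows an overhang beginning at ATA ahead of the conserved in-frame ATG, I'll move the start to that ATG, retranslate with table 3 and realign. I'll script the same rule for all twelve isolates and leave internal differences untrimmed, since they may be the variation I want to measure. I'm fairly confident this will remove most of the discrepancies, and the first genome will tell me before I spend any time on polishing or introns.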